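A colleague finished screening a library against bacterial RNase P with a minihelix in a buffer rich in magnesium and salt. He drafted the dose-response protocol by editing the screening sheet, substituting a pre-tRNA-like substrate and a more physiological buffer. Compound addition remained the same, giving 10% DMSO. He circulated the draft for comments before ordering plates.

Cleavage rates reflect how solvent acts on enzyme, substrate and buffer together. RNase P that tolerates 30% DMSO in a high-salt, high-magnesium minihelix assay may tolerate just 2% in the more native format, so this draft risks stalling the reaction before any inhibitor acts. He should compare initial rates from zero to 10% DMSO under the revised conditions and use only levels that preserve the solvent-free rate. If those cannot deliver his doses, he should prepare the compounds in PEG 200, trying 10% final and verifying both solubility and enzyme activity.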